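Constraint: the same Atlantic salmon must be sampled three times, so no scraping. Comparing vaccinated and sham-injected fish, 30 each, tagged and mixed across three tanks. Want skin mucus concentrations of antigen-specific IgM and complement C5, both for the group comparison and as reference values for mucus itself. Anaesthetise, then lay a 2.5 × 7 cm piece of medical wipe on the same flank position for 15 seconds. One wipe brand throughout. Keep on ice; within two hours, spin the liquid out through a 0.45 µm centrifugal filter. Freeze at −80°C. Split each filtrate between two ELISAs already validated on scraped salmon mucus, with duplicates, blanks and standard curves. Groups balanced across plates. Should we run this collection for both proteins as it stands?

The fish side looks sensible. Tagging and mixing spread tank effects across both groups, and a brief, gentle contact should disturb the skin far less than scraping. Keeping samples cold limits degradation, and balancing plates handles assay drift.

But those ELISAs were validated on scraped mucus, which includes the gel and some epidermal material. We'd be giving them whatever soaks into a wipe, comes back out and passes a filter. Is that the same thing? Both proteins are far smaller than 0.45 µm, so pore size alone isn't a problem. Sticking is harder to rule out. We have 17.5 square centimetres of fibrous material meeting a small volume of dilute protein, and anything attached to the fibres or retained mucins stays behind. IgM and C5 are quite different molecules, so good recovery of one wouldn't vouch for the other.

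Would our controls notice? The standards never pass through the wipe, blanks can't reveal losses, and duplicates would agree on the same depleted sample. Using one brand might preserve a group ratio if a constant fraction is lost. But binding can saturate, or push a scarce protein like C5 below detection. And even a constant loss would make the reference values wrong. We don't know that this happens, but nothing here excludes it, and we can't recover those time points later.

So I wouldn't start as it stands. Let's first collect mucus from a few spare fish, including vaccinated ones, where scraping is allowed. We'd split it, process one part by the validated method, and put the other through the wipe, holding time and filter at realistic volumes, covering low and high concentrations. Then we'd use this collection only for a protein whose recovery is high and consistent, and change the absorbent or filter and retest for one that fails.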